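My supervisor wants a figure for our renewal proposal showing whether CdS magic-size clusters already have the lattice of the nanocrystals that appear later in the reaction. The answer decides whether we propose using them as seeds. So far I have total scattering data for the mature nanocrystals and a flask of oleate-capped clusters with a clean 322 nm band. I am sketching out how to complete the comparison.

The routine move would be to precipitate, wash and dry what I have, but that treatment can itself produce quantum dots from oleate clusters. I could end up presenting a lattice formed during cleanup as evidence for seeding.

So the figure needs a new synthesis with phenylacetate as the ligand from the precursor onward. I will adapt our heating conditions to stop short of dot nucleation, then try incubating at 60 °C until the band plateaus. On a spare portion, I will find the minimum washing that removes free ligand, including a trial with an aprotic antisolvent.

Why phenylacetate helps is unknown, and findings elsewhere are uneven. My own test will be whether the spectrum stays unchanged through washing, drying and scattering. If sharp pair correlations run past about 20 Å, I will suspect dots before claiming a shared lattice.

The caption must also name the right isomer. Dryness does not prevent conversion to the 311 nm form at 15 °C, so I will time that conversion and choose drying, holding and scanning temperatures that preserve the 322 nm band.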